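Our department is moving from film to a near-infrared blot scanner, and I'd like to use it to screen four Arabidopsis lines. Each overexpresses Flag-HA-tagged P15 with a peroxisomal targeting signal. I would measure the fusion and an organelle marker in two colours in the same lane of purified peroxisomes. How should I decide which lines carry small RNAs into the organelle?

A cutoff on band intensity could throw out working lines. Whatever the imager, this fusion can be plentiful in total extract and barely detectable in peroxisomes while still delivering RNA. Purify organelles in parallel from your candidates and a line lacking the signal, confirm similar marker levels, and probe for a known cargo found in every line's total RNA. Give the fusion its own lane, loaded more heavily than the marker's. Count import as unproven where neither protein nor cargo shows, and keep lines whose cargo arrives only with the signal.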